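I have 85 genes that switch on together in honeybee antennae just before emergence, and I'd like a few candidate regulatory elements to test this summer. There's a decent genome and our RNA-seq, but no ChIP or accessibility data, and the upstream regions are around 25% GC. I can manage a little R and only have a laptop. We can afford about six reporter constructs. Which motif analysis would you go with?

I'd use STREME on the MEME Suite web server, comparing your 85 promoters with other honeybee promoters. It needs no programming, and real controls stop the A/T richness from dominating the results.

Take 1 kb upstream of each start site, checked against your RNA-seq and trimmed at neighbouring genes. For controls, choose 500 to 1,000 genes expressed in antennae that stay flat across emergence, matched for promoter length and GC content. Mask repeats, search widths 6 to 15, then repeat with 300 bp. Keep only one of any near-identical duplicated promoters.

GC matching can hide real A/T-rich sites, so if your promoters are more A/T rich than most in the bee, also search against all honeybee promoters and pool the candidates. Check these with SEA against dinucleotide-preserving shuffles, since some may reflect composition alone.

With 85 genes, significance may be modest, so favour motifs that survive both windows and are conserved in other Apis species or bumblebees. Tomtom against the JASPAR insect collection will suggest binding factors, and one whose expression rises just before your genes is a good lead. If nothing emerges, run SEA with known fly motifs, which is more sensitive for small sets, and try first introns.

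Spend the six constructs on three promoters, each intact and with one candidate motif mutated at every copy. Test the intact versions first, because a cell line may lack the antennal factors, and you may need to co-express your candidate regulator.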